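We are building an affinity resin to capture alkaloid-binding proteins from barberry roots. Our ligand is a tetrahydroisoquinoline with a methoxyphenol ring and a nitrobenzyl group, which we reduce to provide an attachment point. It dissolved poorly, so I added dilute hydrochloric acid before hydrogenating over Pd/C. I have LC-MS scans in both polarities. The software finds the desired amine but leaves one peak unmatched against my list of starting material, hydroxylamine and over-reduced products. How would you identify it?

The hydrochloric acid you added for solubility could also have supplied chlorine to that electron-rich phenol. Your list covers only stages of reduction, so it cannot match a substitution product. Chlorination can accompany nitro hydrogenation in a phenolic morphinan, but support for this is narrow and may not extend to your ligand. Your existing files can test it.

First, add 33.96 to the calculated [M+H]⁺ of your amine and extract that mass from the positive-ion run. See whether it tracks the unmatched peak, at a different retention time from the target.

Next, look two mass units higher within that peak. A companion at around a third of the intensity supports one chlorine. Do not rely on the negative-ion run, where unmodified amine carrying a chloride ion can produce the same pattern.

If both tests agree, make the next batch from the free base and dissolve it with acetic acid instead. Confirm that the peak disappears. Purify the current material before immobilization, because a chlorinated amine can attach to the beads too, and you cannot separate it afterward.

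If the pattern is missing, set chlorination aside and work from the unknown's full spectrum.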